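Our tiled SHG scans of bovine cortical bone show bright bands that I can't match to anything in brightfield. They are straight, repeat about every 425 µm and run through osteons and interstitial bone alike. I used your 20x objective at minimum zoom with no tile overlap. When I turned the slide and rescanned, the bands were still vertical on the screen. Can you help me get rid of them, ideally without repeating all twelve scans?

This is almost certainly uneven brightness within each tile, which you can usually correct without rescanning. Check that your tile width is about 425 µm.

The likeliest cause is illumination falloff at minimum zoom, giving broad bands with darker seams. Narrow bright lines at the seams suggest scan mirror turnaround instead.

For either, estimate a flat field from the raw tiles with the BaSiC plugin in Fiji, pooling scans with identical settings, then correct and restitch. Alternatively, subtract the dark offset and divide each tile by a normalized median of many bone-filled tiles. Try one mosaic first and keep the originals.

Saturated bands can't be recovered, so mask or rescan those areas. For future scans, zoom to about 1.5 and use 10 to 15% overlap.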